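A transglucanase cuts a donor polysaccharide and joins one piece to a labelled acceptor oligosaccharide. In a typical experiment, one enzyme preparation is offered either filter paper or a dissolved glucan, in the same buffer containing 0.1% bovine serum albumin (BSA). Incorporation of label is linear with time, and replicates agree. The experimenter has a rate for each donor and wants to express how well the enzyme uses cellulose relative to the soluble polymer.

Titrate BSA into the percent range on both donors, and measure enzyme retention, before interpreting the ratio. The reason lies in how each rate arises.

In solution, enzyme moves freely, so the rate is roughly E × s, where E is the amount of enzyme and s its activity per unit. On paper, much enzyme probably sticks where it reaches few chains. If a fraction f remains productive, with activity c, the rate is E × f × c. Therefore:

Measured ratio = f × c/s.

A small, steady f still gives linear, reproducible rates. At 0.1% BSA, cellulose activity can be strongly suppressed, whereas about 3% can boost it with little effect on soluble donors.

Test 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v), keeping 20 µl of mix per 20 mg of paper. Report the ratio at the lowest concentration giving near-maximal cellulose activity.

Because adsorption is unproven, also leave enzyme on humid paper overnight without acceptor at each concentration. Elute for six hours, assay on soluble donor, and divide by an identically handled paper-free control. Rising recovery supports the model, although even the optimised ratio does not establish intrinsic specificity.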